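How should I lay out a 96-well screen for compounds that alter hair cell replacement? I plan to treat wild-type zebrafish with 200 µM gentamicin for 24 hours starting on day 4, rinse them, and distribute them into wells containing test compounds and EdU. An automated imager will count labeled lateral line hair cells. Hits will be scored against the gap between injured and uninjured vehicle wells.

That gap may be small or absent. Going by bench experience, EdU started after this exposure misses some or all of the increase, although hair cells regenerate.

Devote one plate to injured and uninjured larvae, labeled for 24 hours either during gentamicin or from washout, each followed by 48 hours without EdU. Screen with the window that separates them, or across both if both do. If you cannot spare that plate, add 500 µM EdU with the gentamicin, chase for 48 hours, and score hits as changes in hair cells derived from precursors labeled during exposure.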